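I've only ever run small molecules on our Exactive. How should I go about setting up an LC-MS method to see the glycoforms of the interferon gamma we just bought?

I'd run it intact by reversed-phase LC-MS, but check the datasheet first. Interferon gamma made in E. coli has no glycans, so you need material from cells such as CHO or HEK293. It should also be carrier-free, because BSA can swamp the signal.

These are good starting conditions:

- Dissolve it as the supplier directs, dilute to about 0.1 mg/mL in low-binding tubes, and inject 0.5 to 1 µg.
- Use a 300 Å C4 column, 2.1 × 50 or 100 mm, at 60 °C and 0.3 mL/min.
- Run water and acetonitrile, each with 0.1% formic acid. Hold at 5% acetonitrile for two minutes, diverting salts to waste, then ramp to 60% over 15 minutes and wash at 90%.
- Acquire in positive profile mode over m/z 800 to 3,000, with about 3.5 kV spray voltage and a 275 °C capillary.
- Choose a low resolution setting, around 17,500 to 25,000, with 5 to 10 microscans, which favours protein signal.
- Keep in-source fragmentation around 10 to 20 eV, since too much strips sialic acids.

Inject myoglobin first and look for 16,951.5 Da to prove the setup. Each protein gives a ladder of charge states, so average the spectra across the whole chromatographic peak and deconvolve them in UniDec, which is free, searching 15 to 25 kDa.

The dimer falls apart under these conditions. Expect a human chain of roughly 16 to 17 kDa carrying up to two N-glycans, each adding about 2 kDa. Glycoforms differ by 162 Da for hexose, 203 for HexNAc, 146 for fucose and 291 for sialic acid.

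Run a PNGase F-treated aliquot too, because the C-terminus is often ragged and you need the backbone masses to assign glycans. If the spectrum is too crowded, sialidase will simplify it. If it remains unreadable, or you need to know which site carries what, digest with trypsin and run the glycopeptides on C18.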